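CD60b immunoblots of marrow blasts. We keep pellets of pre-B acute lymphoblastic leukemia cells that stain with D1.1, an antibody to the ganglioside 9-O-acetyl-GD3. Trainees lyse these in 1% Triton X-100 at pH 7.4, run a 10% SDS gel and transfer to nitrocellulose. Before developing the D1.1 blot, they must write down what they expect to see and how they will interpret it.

1. Predict numerous bands, including ones near 100 and 75 kDa. Although its named antigen is a small lipid, D1.1 also binds proteins, and their O-acetylated sugars can survive blotting.

2. Probe an adjacent strip for nucleolin, because its sialylated form is the likely 100 kDa antigen. Confirm by blotting immunoprecipitated nucleolin with D1.1, as the evidence is indirect and largely from one line.

3. Capture O-acetylated glycoproteins on Cancer antennarius lectin in 50 mM calcium chloride, eluting with 200 mM citrate. Keep the flow-through, since many reactive proteins stay there.

4. Check sialylation by treating the eluate with sialidase. Nucleolin should drop to about 75 kDa, where an unexplained D1.1 doublet may persist.

5. Compare strips given active 9-O-acetylesterase, inactive enzyme or buffer. Loss of binding by an esterase-inactive hemagglutinin-esterase Fc probe, only after active enzyme, establishes O-acetylation. Test D1.1 separately because its requirements may differ.

6. Record cell staining as antibody reactivity, since proteins may contribute. Claiming the ganglioside requires immuno-overlay or mass spectrometry of lipids prepared without alkali.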